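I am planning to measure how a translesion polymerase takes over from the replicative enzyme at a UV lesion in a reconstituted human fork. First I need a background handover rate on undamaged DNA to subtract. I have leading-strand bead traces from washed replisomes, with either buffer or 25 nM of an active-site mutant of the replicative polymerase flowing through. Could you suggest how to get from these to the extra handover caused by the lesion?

Ordinarily you would calculate speed divided by run length in each condition and call the difference handover. That assumes the mutant leaves spontaneous stopping unchanged. If it binds and stabilizes the helicase, your background comes out too small or even negative, exaggerating the lesion's effect. An off-rate measured without helicase is no substitute, because forks can retain polymerases much longer.

1. Most importantly, add a 25 nM wild-type condition, and make sure the mutant also lacks exonuclease activity. Runs that are shorter with mutant than wild type point to displacement. Similar extension by both points to stabilization.
2. Check whether the mutant lengthens unwinding by helicase alone.
3. Build forks with mutant and offer wild type. Absence of rescue argues against exchange.
4. Follow bulk synthesis with saturating mutant. Normal growth ending near the unchallenged single-molecule total length suggests replacement only after departure.

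Keep displacement and replacement as separate backgrounds. One concentration cannot exclude displacement at higher ones, and your translesion enzyme may behave differently, so repeat the comparison with its active and inactive forms before subtracting anything.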